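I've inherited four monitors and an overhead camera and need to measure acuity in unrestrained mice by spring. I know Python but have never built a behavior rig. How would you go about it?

I'd build a virtual optomotor drum, which measures reflexive head tracking and needs no training. Start with Prusky and colleagues (2004), and allow two to three months.

1. Arrange the monitors in a square around a platform about 5 cm wide and 15 cm high, with the camera above and ideally mirrors on the floor and ceiling.
2. Drive all four from one graphics card, then linearize and match their luminance with a photometer.
3. Use PsychoPy to draw vertical sine gratings on a virtual cylinder centered on the head, keeping spatial frequency constant as the mouse moves. Check for dropped frames.
4. Begin by following the head with the cursor and scoring by keypress, blind to group. Save video and stimulus timestamps.
5. Recenter the cylinder slowly. Fast shifts can startle the mouse like a looming object, and its flinch then shifts the cylinder again, especially with automated tracking. Try averaging head position over about 0.7 seconds (20 frames at 30 Hz), lengthening that if live mice still flinch at shifts.
6. After five minutes of settling, show full contrast gratings at 12 degrees/second for about five seconds per trial, staircasing between 0.05 and 0.5 cycles/degree. Randomize direction, since clockwise tests the left eye and counterclockwise the right.
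7. Validate on six to eight adult C57BL/6J mice, expecting thresholds near 0.4 cycles/degree.

Get manual scoring working first, because automated tracking is the likeliest time sink. Add DeepLabCut-Live later if you have large cohorts.

If your question concerns cortical vision, use the visual water task instead, since this reflex is largely subcortical. It needs two monitors and a few weeks of training.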